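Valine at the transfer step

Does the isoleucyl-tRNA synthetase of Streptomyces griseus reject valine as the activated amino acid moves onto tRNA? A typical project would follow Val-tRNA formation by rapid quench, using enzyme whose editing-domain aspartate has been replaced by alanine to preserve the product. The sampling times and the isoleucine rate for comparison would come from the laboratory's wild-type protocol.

The isoleucine reference comes from a different protein than the valine measurement. This matters because the *S. griseus* enzyme belongs to the eukaryote-like bacterial group, where the replacement is known, in one member at least, to slow even isoleucine transfer about 3.5-fold. Such a lag would be read as rejection of valine, and borrowed sampling times could end before the plateau.

Give the mutant each amino acid in turn. Incubate 20–30 μM enzyme for 5 min at 30 °C with 8 mM ATP, inorganic pyrophosphatase at 0.008 units/μl, and either 5 mM isoleucine or 16 mM valine. React with limiting labelled tRNA and extract each rate from a single-exponential fit. Steady-state charging is no substitute, since it reflects the entire cycle.

Begin with isoleucine, including wild type on the same tRNA stock. Retest the mutant at twice the concentration, and higher if it keeps accelerating. Retain the protocol's times if the proteins match. Otherwise, start by scaling them up by the fold difference.

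Conclude that transfer selects against valine only if valine is clearly slower than isoleucine within the mutant.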